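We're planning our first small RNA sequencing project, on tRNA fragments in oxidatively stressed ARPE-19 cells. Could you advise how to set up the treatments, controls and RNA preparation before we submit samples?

I'd compare vehicle and stressed cells in four independent replicates, and confirm cleavage by northern before submitting. Agree the library chemistry with the facility first, because standard microRNA protocols miss many tRNA fragments.

For the cells, I'd do the following.

- Pilot 25 to 100 µM menadione alongside 250 and 500 µM sodium arsenite for 1, 2 and 4 hours. I'd favour menadione, since arsenite can trigger cleavage independently of oxidation, though this varies between labs and needs checking in ARPE-19.
- Test each with and without 5 mM neutralised N-acetylcysteine (NAC), and choose the mildest condition giving clear, NAC-sensitive 5′ Gly or Glu halves with little death. Confirm with a non-thiol antioxidant, as NAC can react directly with menadione.
- If peroxide better suits your disease question, try 200 to 800 µM, freshly diluted in pyruvate-free medium, since pyruvate destroys it. It may give few halves, because the RNases can stay bound to their inhibitor.
- Fix passage range, days at confluence and feeding schedule, as mature ARPE-19 monolayers resist stress better.
- Give each replicate a time-matched vehicle control with identical medium changes, and measure viability in parallel wells.

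Then prepare the RNA in batches containing both conditions.

- Rinse off serum, which carries its own tRNA fragments, and lyse directly in TRIzol. A 6 cm dish per sample is usually ample.
- Precipitate, or use columns that retain small RNA, then DNase treat. Aim for 1 µg with a RIN above 8, and keep some for validation.
- Treat with T4 PNK, first without ATP at about pH 6, then with ATP in standard buffer. This removes the cyclic phosphates and adds the 5′ phosphates needed for ligation.
- Ask about AlkB demethylation or a readthrough reverse transcriptase, especially if 3′ fragments matter, because methylated bases stall ordinary enzymes.

Request inserts of about 15 to 50 nucleotides, since the usual microRNA size selection excludes halves. Single-end 75-base reads at 10 to 20 million per sample are a reasonable start, ideally with UMIs. Add synthetic spike-ins to equal amounts of total RNA before end repair, so that normalisation doesn't hide a global increase.

If you only want cyclic phosphate-bearing 5′ halves, cP-RNA-seq is more selective. Either way, use a tRNA-aware pipeline such as tRAX or MINTmap, and check your main hits by northern.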